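A glowing skeleton on a PET scan suggests that injected, radiolabelled cells have settled in bone. Often much of that signal is metal released by dying cells and deposited there afterwards. Measuring the label overstates the cells' spread.

Likewise, an antibody-coated nanovial, a tiny cup holding one cell, seems to prove that its occupant secretes. Yet antibody from other cells can reach it during loading. In both cases, the signal has travelled without its source.

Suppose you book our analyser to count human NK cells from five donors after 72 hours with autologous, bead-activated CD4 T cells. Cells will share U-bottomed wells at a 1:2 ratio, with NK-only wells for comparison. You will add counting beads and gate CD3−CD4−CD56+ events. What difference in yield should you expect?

Your gate relies on markers staying put among close neighbours. Here the T cells are the source, and NK cells, like bone or the nearby cup, receive the signal. Expect co-culture yield to read too low, possibly concealing a real benefit.

Up to roughly 40% of NK cells acquire CD3 during contact. Dim CD4 also appears, apparently by the same route, and the rejected cells probably include those that were helped.

We recommend labelling all NK cells with CFSE before mixing. Disperse conjugates with EDTA, gate live singlets, and select dye-positive cells with NK markers. Examine CD3 and CD4 last, rejecting only events as bright as T cells in that well.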